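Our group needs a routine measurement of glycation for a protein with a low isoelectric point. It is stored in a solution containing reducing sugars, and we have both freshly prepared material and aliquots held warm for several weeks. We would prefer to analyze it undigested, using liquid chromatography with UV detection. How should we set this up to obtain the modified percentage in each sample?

Use a boronate affinity column, and spend most of your development effort on the loading salt. The usual 250 mM ammonium acetate, often with magnesium chloride, looks reasonable because it screens repulsion between a negative protein and a negative ligand. However, it can also retain unglycated protein and greatly inflate your answer.

1. Clean up the fresh and warmed samples by size exclusion to remove sugars and other UV absorbers.
2. Make buffer A from 7.71 g/L ammonium acetate (100 mM), brought to pH 8.6 with sodium hydroxide. Include no other salts.
3. Make buffer B as A plus 72.9 g/L sorbitol (400 mM). Less sorbitol may strand protein and give a low result.
4. On a 7.5 × 75 mm TSKgel Boronate-5PW column at 40 °C and 0.8 mL/min, run A for 6 minutes, B for 10, and 100 mM acetic acid for 5. Re-equilibrate in A.
5. Inject both samples repeatedly at several ammonium acetate levels, such as 50, 100, 150 and 250 mM. Adopt the level with the least binding of fresh material that still repeats well. Precision may fail below about 100 mM.
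6. Increase the sorbitol to establish that the bound area has reached a plateau.
7. Examine both fractions by intact mass spectrometry. Reduced salt also lowers binding of warmed material, so make sure little glycated protein (+162 Da per glucose) passes through. Reconsider the salt only if a substantial amount does. Look for unglycated species in the bound peak, such as a stress-induced −18 Da form, which subtracting the fresh value cannot correct.
8. Integrate blank-corrected 280 nm traces and calculate apparent glycation (%) = 100 × bound / (bound + flow-through). Always show the fresh result beside it.

The numbers derive from one fungal enzyme on one column type. Other proteins, especially antibodies, may benefit from salt or Tris, so judge any additive against your fresh control.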